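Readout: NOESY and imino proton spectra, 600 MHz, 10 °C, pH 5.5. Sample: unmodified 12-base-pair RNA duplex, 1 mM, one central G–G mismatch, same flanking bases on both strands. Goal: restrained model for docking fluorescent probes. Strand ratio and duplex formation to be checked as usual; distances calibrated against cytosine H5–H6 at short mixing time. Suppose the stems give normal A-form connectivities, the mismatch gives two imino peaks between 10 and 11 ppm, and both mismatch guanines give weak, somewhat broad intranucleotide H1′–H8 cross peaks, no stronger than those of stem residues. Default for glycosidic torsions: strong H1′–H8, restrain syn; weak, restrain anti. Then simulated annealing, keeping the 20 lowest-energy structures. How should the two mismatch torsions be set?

The proposed default rests on a sound distance contrast. H1′ and H8 are about 2.5 Å apart in a syn guanine and 3.7 Å apart in an anti one, giving roughly a tenfold difference in NOE. Short mixing times limit spin diffusion, and the duplex checks address hairpins and excess strand. However, the rule also assumes that each residue holds one conformation and has linewidths comparable to the reference. That is reasonable for the stems but needs examining at the mismatch.

A G–G pair commonly fits into an A-form helix with one base syn and the other anti. With the same flanking bases on both strands, neither guanine has much reason to be the syn partner, so syn–anti and anti–syn arrangements could be similarly populated and interconvert.

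Very fast exchange would not explain the weak peaks, since a guanine that is syn half the time should still give about five times the anti intensity. Exchange nearer the chemical-shift timescale could, because it broadens H8 and H1′, lowers peak heights and can lose signal into the baseline. The broadness at both guanines points in that direction, and calibration against a sharp cytosine peak would not correct for it.

The imino signals do not rescue the default. Two peaks at 10 to 11 ppm are compatible with several arrangements of two inequivalent guanines, especially when low temperature and pH slow solvent exchange. An anti–anti pair remains possible, but these observations do not establish it. Nor would annealing expose the error, since all 20 structures would inherit the imposed torsions and could present the wrong base edges for docking.

I would therefore not restrain both guanines anti. Calculate two separate families, syn–anti and anti–syn, omitting the exchange-affected mismatch NOEs as calibrated distances, and describe the torsions as modelling assumptions. Before docking against both, record a short temperature series, looking for the mismatch signals to split on cooling or to sharpen and gain H1′–H8 intensity on warming.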